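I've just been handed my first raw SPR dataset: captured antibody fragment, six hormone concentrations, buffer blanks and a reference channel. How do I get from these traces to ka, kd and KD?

Subtract both controls, then fit all six curves together in the instrument's evaluation software.

1. Align injection starts and zero the baseline just before each hormone injection.
2. Subtract the reference channel, then the reference-subtracted buffer blanks.
3. Fit a 1:1 model with global ka, kd and Rmax, using local Rmax if capture varied. Fix bulk offsets at zero initially. KD is kd/ka.
4. Check that residuals look like noise and Rmax doesn't exceed capture level times the hormone/fragment mass ratio.
5. Confirm that association curves bend at higher concentrations and dissociation loses at least 5%. With less decay, report kd as an upper limit.

If the curves plateau, cross-check KD by fitting plateau response against concentration. For square traces, report only that steady-state KD.

If curves sag mid-injection despite a clean reference, binding may be releasing a His-captured fragment, which blanks can't correct. Fit the phases separately, ending association before the sag and giving dissociation a free offset.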